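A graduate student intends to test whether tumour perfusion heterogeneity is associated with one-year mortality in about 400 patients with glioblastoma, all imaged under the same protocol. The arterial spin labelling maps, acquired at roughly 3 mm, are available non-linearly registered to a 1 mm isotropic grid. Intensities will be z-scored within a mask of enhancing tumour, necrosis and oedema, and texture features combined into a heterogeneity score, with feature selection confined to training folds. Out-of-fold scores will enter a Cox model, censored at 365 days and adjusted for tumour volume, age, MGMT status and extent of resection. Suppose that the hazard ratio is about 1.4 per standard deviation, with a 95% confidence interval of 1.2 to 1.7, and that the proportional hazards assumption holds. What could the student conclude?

Let's put the scales side by side. Each 3 mm voxel becomes about 27 small ones, so texture between 1 mm neighbours largely reflects interpolation. But a mask of roughly 50 to 100 mL, including oedema, still holds about 2,000 to 4,000 acquired voxels, enough to capture regional perfusion patterns.

Could resampling create the association? It knows nothing about survival, so it would need to encode something prognostic. Size is the obvious route, and we have adjusted for volume. Warping could also encode mass effect. However, our log hazard ratio is about 0.34, so a nuisance factor with a residual correlation of roughly 0.3 with the score would need its own hazard ratio near 3 per standard deviation to explain everything. That is unlikely after these adjustments.

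We should also ask what z-scoring removes. It discards absolute perfusion and overall spread, leaving the relative pattern, including contrast among enhancing tumour, necrosis and oedema. That defines what the score measures without undermining its association.

The student can conclude that a higher perfusion heterogeneity score is associated with about a 40% higher hazard of death during the first year per standard deviation, with an interval of 20 to 70%, after adjustment for volume, age, MGMT status and resection. We would describe this as an internally cross-validated prognostic association of regional perfusion texture, without claiming causation or millimetre-scale biology.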